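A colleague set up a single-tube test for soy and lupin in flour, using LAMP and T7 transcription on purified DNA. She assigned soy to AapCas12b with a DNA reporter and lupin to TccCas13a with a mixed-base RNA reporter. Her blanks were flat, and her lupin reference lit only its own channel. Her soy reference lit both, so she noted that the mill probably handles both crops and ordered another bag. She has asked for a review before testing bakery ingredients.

The flour may be pure. Activated AapCas12b can cut many RNA reporters, including the mixed-base one, while sparing poly(U). Soy alone could therefore produce both colors. Blanks cannot expose this because Cas12b stays inactive in them. This enzyme pair has also worked without reported interference, so she should check her own mixture.

1. Run abundant synthetic soy target alone and watch the lupin channel. This matters most. A signal that requires activated Cas12b and persists without Cas13a means the reporter must change. Cleaner reagents will not help, nor will BrCas12b or its engineered variant, which also cut RNA.

2. Test each activated enzyme against each reporter at the working temperature, beside no-target reactions. For Cas12b, use about 100 nM enzyme and guide, abundant target and 1 µM reporter in amplification buffer. If no crosstalk appears, TccCas13a can keep reporting lupin.

3. Otherwise, read soy with AapCas12b and poly(T) DNA, and lupin with HheCas13a and poly(U). Screen primers and guides and confirm a usable one-pot signal first, since HheCas13a sometimes gives none.

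4. If a third channel is wanted and Cas12b lights the mixed-base reporter, use TccCas13a only for an internal control, such as a general plant gene. Soy itself must then count as evidence of a valid extract, and a wholly dark tube is invalid. TccCas13a cuts poly(U) somewhat, so lower that reporter's concentration if the control leaks into the lupin channel.

5. Begin with one hour at 56 °C, using 80 nM of each enzyme–guide complex, 4 µM DNA reporter and, where included, 1 µM poly(U) and 2 µM mixed-base reporter.

6. Run no target, each target singly and all combinations. Subtract the no-target background and divide by each channel's highest corrected signal. Accept the design only if abundant soy leaves lupin at baseline.

Support for the three-channel design is limited. She should rescreen reporters if the buffer, temperature or Cas12 enzyme changes, and separately validate crude extracts and trace lupin in excess soy.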